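Purified β-microseminoprotein (MSP), a calcium-inhibited antifungal protein, can look inactive against Candida albicans even in acidic buffer with no added calcium, yet kill once EDTA is added. Comparing it only with buffer can therefore make you discard usable material. Its synthetic peptides can also lose activity in storage, even at −20°C, and regain it with EDTA, although the evidence for this is thin.

Calcium inhibits killing, more strongly at neutral than at acidic pH, and adding none does not make a sample metal-free. Trace calcium is a possible explanation for the storage loss, as is another metal. Alternatively, the peptide may partly deteriorate while EDTA sensitizes the fungus to what remains, which an EDTA-only control cannot exclude.

Retest apparently inactive material with equimolar EDTA, using 25 µM each for full-length MSP at pH 4. This reveals killing that the plain assay misses, at the cost of two extra conditions. Run buffer, EDTA alone, material alone, and material with EDTA. For peptides, use a previously effective dose and pH, and do not assume complete recovery. A workable assay uses 4,000–10,000 cells in 10 mM Tris with 5 mM glucose at pH 4, incubated for 4 hours at 37°C before plating.

To check whether recovered activity is calcium-sensitive, add 0.5 mM calcium chloride to one rescued sample and 0.5 mM magnesium chloride to another. At pH 4, the calcium abolishes killing by EDTA-activated MSP, while the magnesium does not. This does not identify the original inhibitor.

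The rescue holds for Candida albicans ATCC 90028 in low-salt buffer, and different water or storage practices may change whether a preparation needs it. For any MSP preparation, or another peptide plausibly inhibited by metals, simply include the EDTA pair before discarding a lot. For unrelated peptides, treat it as one troubleshooting option, remembering that EDTA can disable metal-dependent ones.

The usual comparison with buffer is right when a lot already kills at its expected potency, or when you need to know whether it works without a chelator. A lot with the wrong sequence or extensive cleavage needs replacing, since EDTA cannot repair it.

If EDTA alone kills, lower its dose and repeat. If nothing kills, verify the assay with known active material, then check the lot's integrity or replace it. If only the combination kills, keep the lot for work that tolerates a chelator and report that it needs EDTA.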